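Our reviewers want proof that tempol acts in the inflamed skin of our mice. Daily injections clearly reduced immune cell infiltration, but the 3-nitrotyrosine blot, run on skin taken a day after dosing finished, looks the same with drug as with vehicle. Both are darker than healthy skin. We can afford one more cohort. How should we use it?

Use it to collect skin about 30 minutes after the final injection. Tempol's suppression of 3-nitrotyrosine can disappear within a day even while infiltration stays reduced, so your harvest probably came too late. Inject drug and vehicle on the same staggered schedule, euthanize each mouse at its half-hour mark, and snap-freeze the skin at once. Compare the groups and give the reviewers the interval. This timing has only limited support, so if numbers allow, include matched 24-hour groups to check the rebound yourself.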